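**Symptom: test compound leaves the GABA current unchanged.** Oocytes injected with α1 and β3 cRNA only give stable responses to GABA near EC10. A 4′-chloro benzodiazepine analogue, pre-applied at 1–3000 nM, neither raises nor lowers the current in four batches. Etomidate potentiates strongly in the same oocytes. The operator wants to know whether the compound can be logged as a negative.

Check the subunit composition first, because it decides whether this curve can be read at face value. The classical benzodiazepine site lies between an α and a γ subunit. Where that site exists, potentiation through it can offset inhibition elsewhere, and a 4′ halogen is a reason to suspect this. You would then repeat the full curve in 3 µM flumazenil and look for currents below the GABA-plus-flumazenil baseline.

These oocytes received no γ subunit. They have no classical site to supply the offsetting potentiation, so inhibition should already be visible and a flumazenil series is unnecessary. Finish the analysis as usual.

1. Calculate I(GABA + compound) / I(GABA) at each concentration.
2. Divide by the corresponding ratio from time-matched vehicle controls to correct for drift.
3. Report the means and confidence intervals across batches, alongside the etomidate control.

If the ratios stay close to 1, log "no detectable modulation of α1β3 receptors at 1–3000 nM." Do not extend that entry to receptors containing γ2.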